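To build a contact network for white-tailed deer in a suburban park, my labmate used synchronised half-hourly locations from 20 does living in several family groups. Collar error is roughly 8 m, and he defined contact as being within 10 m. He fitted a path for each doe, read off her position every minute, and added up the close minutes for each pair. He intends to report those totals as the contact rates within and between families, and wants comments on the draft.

The usual practice is to replace raw contacts with interpolated ones, which wrongly assumes that filling gaps can only add encounters. Each doe's path is smoothed without regard to her relatives, so two does recorded together can be placed more than 10 m apart. Strangers have few contacts to lose, but relatives may lose more than they gain. Minute totals conceal this by multiplying the time steps.

He should count a half hour once whenever it holds a close minute, then set each pair's daily rate beside the rate from the fixes. Declines remain possible, because paths that have shifted apart tend to stay apart for many minutes. The draft needs counts of new, vanished, strengthened and weakened pairs, split by whether they share a family, plus the fitted distances at recorded contacts.

He can keep the paths for locating rare meetings, while showing both rates wherever relatives lose contacts. Neither is known truth. Trying 5 and 15 m, and thinning simulated family tracks, will show how far to trust them.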